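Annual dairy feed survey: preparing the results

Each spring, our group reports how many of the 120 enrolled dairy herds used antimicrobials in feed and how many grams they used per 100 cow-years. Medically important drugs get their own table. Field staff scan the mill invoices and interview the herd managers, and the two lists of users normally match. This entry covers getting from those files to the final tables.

A table made straight from those lists could omit roughly half the herds obtaining medically important drugs. Premixes sold by veterinarians appear on no mill invoice, and managers may fail to mention them, so the lists can match while both are incomplete.

1. Collect prescriptions and sales from every practice attending each herd, including apparent non-users. Include handwritten prescriptions and those carried over from earlier years. Ask managers about outbreak treatments and clinic products mixed into feed or milk. Spend most of your effort here, because this is how missing herds are found.

2. Label each prescription as mill-supplied, veterinarian-supplied or not purchased. Search clinic sales before choosing the last label, because a direct sale looks unfilled in mill records.

3. Check each delivery for a prescription, because prescription files have gaps too. Count herds with a purchase or reported use in any source, and tabulate unfilled prescriptions separately.

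4. Compute grams as feed (kg) × concentration (mg/kg) ÷ 1000. Replace missing feed weights with head count × days treated × daily intake, taking 2% of body weight for total dry matter, 2 kg for calf feed or 15 g of replacer powder per kg of body weight. Prorate to the survey year, divide by cow-years and multiply by 100, so that herds are comparable.

5. Verify durations and head counts, telephoning for missing values. Mistaking a validity period for a treatment course, or annual calf numbers for calves present, can inflate the amount.

6. Run Lin's concordance and Bland–Altman plots separately for medically important drugs. Ionophores dominate overall use, so totals can agree well despite missing herds.

If veterinary records are unavailable, write "at least N herds" and state that both sources may miss veterinarian-supplied products. Never apply a twofold correction, because the size of the gap is poorly established and only our own matching can show it locally. Always note that purchases do not confirm administration.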